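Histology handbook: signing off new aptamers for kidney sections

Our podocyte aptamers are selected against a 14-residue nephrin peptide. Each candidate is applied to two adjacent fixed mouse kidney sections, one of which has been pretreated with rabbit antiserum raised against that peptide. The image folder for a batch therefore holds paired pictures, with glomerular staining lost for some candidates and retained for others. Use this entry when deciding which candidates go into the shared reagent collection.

Hold on to any candidate that still stains, and find out whether it can share the peptide with the antibodies. Even a polyclonal serum may recognise only seven or eight of the 14 residues. Aptamer selection is indifferent to immunogenicity, so surviving signal could come from the remaining residues or from another molecule. Extra serum cannot provide antibodies the rabbit never made.

1. Bind the blocking antiserum to protein A beads and wash. Use the same bleed, because its coverage is what you are testing.
2. Incubate half with 3 µM peptide for one hour and half without. The second half measures DNA sticking to beads and antibodies. Include pre-immune beads to check for peptide sticking.
3. Wash three times. This matters greatly, because the result only means something if the remaining peptide is held by antibody.
4. Add each candidate separately to both halves at 1 µM for one hour. Run a successfully blocked aptamer too, since it should find its site occupied.
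5. Wash three times, release the DNA with 0.15 M NaOH, and add equimolar HCl so that the alkali does not disturb amplification.
6. Run replicate real-time PCR with a standard curve, and divide copies with peptide by copies without. A raised ratio, with the blocked control near background, indicates separate epitopes.
7. Premix 250 nM candidate with a 50-fold molar excess of recombinant nephrin containing the peptide region, and leave the protein in during staining. Beads say nothing about tissue, so look for fading here. An unrelated aptamer should be unaffected, which excludes general DNA binding.
8. Perform an aptamer pull-down from kidney homogenate and blot for nephrin to confirm recognition of the endogenous protein.

Sign off candidates whose results agree. Suspect off-target binding when they fail and the controls work. Do not judge by pattern alone, since fixation alters epitope exposure, but see whether patterns converge after heat-induced retrieval. How often sera leave such gaps is unknown, so test each one. Knockout kidney remains the stronger check.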